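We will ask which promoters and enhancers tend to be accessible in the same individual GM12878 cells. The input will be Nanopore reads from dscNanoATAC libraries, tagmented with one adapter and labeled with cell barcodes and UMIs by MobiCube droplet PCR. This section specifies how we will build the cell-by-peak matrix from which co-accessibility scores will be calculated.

Eligibility will not depend on whether a read's two UMIs agree. Agreement occurs in around four of every five dual-barcode reads from this assay. Excluding it as artifactual would roughly halve the usable reads, thinning an already sparse matrix and obscuring joint accessibility. We will include same-UMI, different-UMI and single-barcode reads, provided that each has an insert aligning once and a whitelisted cell assignment without conflict. Reads sharing a cell barcode and mapping coordinates will become one fragment, irrespective of UMI. All promoter and enhancer scores will be computed from those fragments.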